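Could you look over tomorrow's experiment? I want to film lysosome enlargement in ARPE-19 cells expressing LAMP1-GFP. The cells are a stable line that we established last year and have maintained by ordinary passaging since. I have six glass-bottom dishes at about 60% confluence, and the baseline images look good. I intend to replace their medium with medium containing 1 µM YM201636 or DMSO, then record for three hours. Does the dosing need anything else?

Your single medium change is fine. YM201636 needs extra handling after recent exposure to transfection reagents, because it can precipitate with their residue. Such cultures should get at least three washes in complete medium first. Your line was established last year and has only been passaged since, so there is no residue to remove.

Dilute the inhibitor in warm complete medium and prepare a control with the same DMSO concentration. Aspirate, give three dishes drug and three vehicle, and count time from that addition. Record all six with the same settings.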